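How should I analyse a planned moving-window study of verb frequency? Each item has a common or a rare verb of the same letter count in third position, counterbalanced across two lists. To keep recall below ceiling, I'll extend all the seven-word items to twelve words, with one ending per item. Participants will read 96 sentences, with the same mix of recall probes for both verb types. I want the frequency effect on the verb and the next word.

Enlarging a self-paced task can change how quickly people move through even its original parts. With sentences, an extension can take roughly a quarter off the times for existing words, possibly because readers see more dashes ahead. Had only your rare-verb items been extended, their cost might have been hidden.

That confound needs length to differ across the comparison, and both sides of yours have twelve words and the same ending. Your contrast is a fair estimate of the frequency effect in those sentences.

Go ahead with the standard mixed model. For each of the two regions, predict log reading time from verb frequency, standardised trial number and their interaction, with participant and item intercepts and whichever frequency slopes the data support.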